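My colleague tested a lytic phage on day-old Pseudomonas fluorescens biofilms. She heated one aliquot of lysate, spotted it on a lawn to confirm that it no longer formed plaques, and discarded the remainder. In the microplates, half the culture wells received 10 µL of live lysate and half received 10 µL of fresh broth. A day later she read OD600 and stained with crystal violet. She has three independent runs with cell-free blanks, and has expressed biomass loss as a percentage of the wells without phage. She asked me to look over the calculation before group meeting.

Her calculation is appropriate, and she can present it as planned.

The thing to look for in a review like this is what went into the reference wells. When they receive heat-inactivated lysate, that material can encourage biofilm on its own. The denominator then becomes too large, so the phage gets credit for removal that never happened. Her heated aliquot, however, went only onto a lawn. The reference biofilms received fresh broth in the same volume as the treatment, so heated material cannot have raised their readings.

She should finish the analysis in the ordinary way.

1. Subtract the mean cell-free blank from the crystal violet readings on each plate.
2. Within each run, average the phage wells to get P and the broth wells to get U.
3. Compute the percentage reduction as 100 × (U − P) / U. Keep any negative values, since they mean that the treated wells held more attached material.
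4. Show the three run-level percentages with their mean and spread. Wells within a run are technical replicates and should not be counted as independent experiments.
5. Put the OD600 readings alongside the staining results, and state the dose, biofilm age, and exposure time. Suspended cells and attached biomass need not move together.

Her slide should describe the result as the effect of the lysate on stained biomass. Crystal violet does not count living cells, and a lysate contains host debris as well as phage. She would need purified particles or a phage-free lysate only if she wanted to assign the effect to one component.

No correction or repeat is called for. Labs disagree about how inactivated stocks affect biofilm, so if she ever puts one into the wells, she should check it against broth before relying on it. That question has no bearing on these plates.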